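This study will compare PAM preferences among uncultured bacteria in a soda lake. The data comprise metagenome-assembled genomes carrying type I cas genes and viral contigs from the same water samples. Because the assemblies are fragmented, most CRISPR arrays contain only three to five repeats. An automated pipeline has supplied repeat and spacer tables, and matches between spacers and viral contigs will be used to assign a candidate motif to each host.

Spacer boundaries will be audited before any search, because repeats called from few copies can be too short. The remainder contaminates each spacer, adding about 0.75 mismatches per base and, at the 5′ end, concealing the PAM inside the match. The prevalence of this error is unknown, so every host will be checked.

Arrays will be retrieved in context, grouped by repeat family and oriented against characterized relatives. Distinct spacers will be stacked from each end, and the majority-base frequency calculated per column. Any run of several nearly invariant terminal columns will be reassigned to the repeats, including the outermost copy, and internal repeats checked for agreement. Single conserved bases will stay. Gaps between neighboring arrays will be inspected for missed repeats and spacers.

Corrected spacers will then be searched against viral contigs with arrays masked. Hits will be extended to full length, filtered and deduplicated, and both ten-base flanks plotted on the spacer-matching strand. Motifs must abut the 5′ end and have support from several independent spacers. All will be reported as provisional pending interference assays.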